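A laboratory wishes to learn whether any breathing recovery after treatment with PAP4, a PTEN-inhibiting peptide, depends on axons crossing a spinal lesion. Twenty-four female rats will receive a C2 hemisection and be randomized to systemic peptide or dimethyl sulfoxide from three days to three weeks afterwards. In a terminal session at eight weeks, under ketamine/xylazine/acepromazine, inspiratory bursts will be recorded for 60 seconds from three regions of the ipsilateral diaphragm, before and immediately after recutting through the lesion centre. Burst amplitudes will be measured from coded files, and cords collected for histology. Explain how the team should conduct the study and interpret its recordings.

Diaphragm electrodes report motor unit firing, whichever pathway drives it. Recovered bursts could reflect axons crossing the lesion or spared contralateral pathways crossing the midline below it. Recutting separates these by severing the first route and leaving the second.

Spinal shock might suppress bursts whichever route carried them. However, shock arises mainly from sudden loss of descending input, and this cut passes through an eight-week-old scar where the original input is already gone. If no functional axons cross, an accurate recut removes little drive, and bursts should persist. To imitate dependence, mechanical disturbance would have to suppress the intact half of the cord or the phrenic pool at C3 to C5 enough to erase the treatment benefit. That is unlikely with a confined cut, and it should also depress residual bursts in vehicle rats.

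Other signals could hide a real loss, particularly cardiac activity and pickup from neighbouring respiratory muscle. Closely spaced bipolar electrodes and exclusion of cardiac spikes should keep these small relative to recovered bursts.

The team should proceed, recutting both groups identically while keeping electrodes, temperature and anaesthetic depth constant. Breathing rate and, ideally, contralateral bursts should be monitored, and histology should confirm that the cut covered the hemisection without extending beyond it. For each region, they should first establish whether PAP4 rats have larger bursts, then compare the changes after recutting. A fall to vehicle levels, with vehicle activity little changed, supports dependence on axons crossing the lesion, although it does not distinguish regenerated from spared fibres. A persisting advantage indicates pathways outside the lesion, and a partial fall suggests both. Only an animal showing general respiratory depression or an oversized cut would be uninterpretable.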